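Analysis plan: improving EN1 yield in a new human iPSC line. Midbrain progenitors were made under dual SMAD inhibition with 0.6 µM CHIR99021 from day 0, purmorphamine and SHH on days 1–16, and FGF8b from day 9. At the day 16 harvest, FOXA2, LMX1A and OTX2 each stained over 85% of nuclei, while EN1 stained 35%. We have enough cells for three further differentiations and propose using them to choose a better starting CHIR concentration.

Low EN1 despite widespread FOXA2 can arise when purmorphamine stops after about a week, before midbrain identity is complete. These cultures received it until harvest, so early withdrawal cannot explain the shortfall, and the CHIR titration will proceed.

Each differentiation will include 0.6, 0.8 and 1.0 µM CHIR, with all other settings fixed. The primary outcome will be EN1/LMX1A double-positive cells as a fraction of all nuclei. We will select the dose that consistently scores highest while preserving FOXA2 and OTX2 staining without inducing GBX2.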